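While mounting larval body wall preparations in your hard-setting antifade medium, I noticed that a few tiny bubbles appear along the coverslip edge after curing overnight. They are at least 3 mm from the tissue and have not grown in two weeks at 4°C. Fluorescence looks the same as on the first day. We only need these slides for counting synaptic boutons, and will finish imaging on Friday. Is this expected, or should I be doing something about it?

Yes, this is expected, and you do not need to do anything about it. Hard-setting media shrink slightly as they cure, which often draws a little air in at the coverslip edge. Bubbles that are 3 mm from the tissue and unchanged after two weeks will not affect your bouton counts, especially with the fluorescence holding steady.

Keep the slides flat and dark at 4°C and finish imaging on Friday as planned. Avoid pressing on the coverslip or remounting, since either could damage good preparations.

A few habits are useful for the remaining sessions:

- Let the slides reach room temperature in their closed box for 15 to 20 minutes before imaging, which reduces condensation and focus drift.
- Wipe off immersion oil gently, without dragging the coverslip.
- If you decide to keep the slides for months, seal the edges with clear nail polish or a coverslip sealant.

The only change worth acting on would be an air gap spreading toward the tissue, in which case you should seal that slide and image it first. For future batches, a slightly larger drop of medium usually reduces edge bubbles.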